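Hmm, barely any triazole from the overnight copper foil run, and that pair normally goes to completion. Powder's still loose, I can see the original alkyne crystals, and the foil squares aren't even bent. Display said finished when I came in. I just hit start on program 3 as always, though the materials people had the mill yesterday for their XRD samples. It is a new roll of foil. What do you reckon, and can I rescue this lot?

I reckon program 3 got changed yesterday. Unbent foil and intact crystals mean the mixture was hardly milled, which poor copper wouldn't explain. Open the program and check the frequency, time and cycle count against your notebook, as a short XRD grind would also end with "finished".

If the settings are right, check that the balls actually went in and were the usual size and material, then that the jar clamps properly. You should hear a hard rattle as soon as it gets up to speed.

The batch is very likely fine, since it has only sat at room temperature. Confirm by TLC that both starting materials are intact, restore your settings and mill the same mixture for ten minutes. If the foil is crumpled and the crystals have gone, give it the full run.

I'd only suspect the new roll if it still won't react once the powder is properly ground. It could be thicker, harder or lacquered, so compare it with an old offcut, then sand it, rinse with acetone and cut it smaller. To get this lot through regardless, add 5 mol% CuI and mill for an hour or two.

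It's worth taping your settings to the mill and agreeing a separate program slot for visitors.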